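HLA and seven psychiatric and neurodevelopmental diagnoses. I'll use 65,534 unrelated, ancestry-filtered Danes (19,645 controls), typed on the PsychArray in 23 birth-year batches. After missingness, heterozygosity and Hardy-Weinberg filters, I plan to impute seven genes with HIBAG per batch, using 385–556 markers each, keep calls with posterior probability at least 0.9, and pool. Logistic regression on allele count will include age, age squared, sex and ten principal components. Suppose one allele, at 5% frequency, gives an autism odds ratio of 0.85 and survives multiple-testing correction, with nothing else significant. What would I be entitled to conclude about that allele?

It helps to start with the counts. At 5%, your controls carry about 1,960 copies before filtering. Assuming roughly 12,000 autism cases, an odds ratio of 0.85 means a case frequency near 4.3%, or about 1,030 copies. That gives a standard error near 0.04 on the log scale, an interval of roughly 0.79 to 0.92, and a z of about four, so the signal is credible at this size.

Could batching and the 0.9 threshold manufacture it? Your batches average about 2,850 people, but HIBAG applies a trained model to each person, so batch size does not limit accuracy. Marker differences could change which genotypes are retained, and autism diagnoses vary with birth year. However, you would need about 15% selective loss of this allele in cases relative to controls. Equal loss in both mainly costs power, several hundred markers usually tag a 5% European allele well, and your age terms absorb smooth birth-year trends. Even 30% dropout in some batches would need a case-control imbalance approaching 50 percentage points across them. That is unlikely, and per-batch frequencies and call rates would expose it.

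Linkage disequilibrium is the larger limit. MHC haplotypes extend across many genes, and a correlated variant with only a slightly stronger effect would readily give 0.85 here. Being the only significant allele among seven genes does not exclude that, because most neighbouring variation was not tested.

You could conclude that the allele is associated with about 15% lower odds of autism per copy in Danes of this ancestry, either itself or as a marker of its haplotype. You could not yet call it causally protective, which needs conditional analysis of neighbouring alleles and SNPs as a first step. Nor could you call it specific to autism, since a diagnosis with 3,000 cases would usually miss the same effect after correction.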